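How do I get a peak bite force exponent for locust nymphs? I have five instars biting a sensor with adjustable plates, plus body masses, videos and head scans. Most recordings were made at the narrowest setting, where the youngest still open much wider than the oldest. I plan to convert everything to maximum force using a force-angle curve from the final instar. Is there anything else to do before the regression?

First estimate the optimal opening angle separately for each instar. Record at several spacings, fit anatomy-based force-angle curves, and regress their optima on mass. Share an optimum only if the data support it. Scale each curve to a maximum of one, divide each geometry-corrected force by its curve's value at that angle, and refit.

If young nymphs peak at wider angles, they may already be nearer their optimum than older ones. Your borrowed curve would then inflate their forces and flatten a slope that should steepen. Evidence for such shifts is thin, so let your locusts establish the direction.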